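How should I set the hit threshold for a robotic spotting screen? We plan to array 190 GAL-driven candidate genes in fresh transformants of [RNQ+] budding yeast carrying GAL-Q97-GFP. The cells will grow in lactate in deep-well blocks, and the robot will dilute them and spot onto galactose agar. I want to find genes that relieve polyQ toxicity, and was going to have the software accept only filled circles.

**Best answer:** Give the blocks a night in 2% galactose before spotting, including empty-vector and Hsp104 wells. Straight from lactate, even Hsp104 yields only scattered colonies when induced together with Q97, so your filter would reject real suppressors. After that night, suppressors fill their spots evenly, while inactive genes still fail.

If you also run plates directly from lactate, have the software count colonies against empty vector. Such colonies arise only with certain genes, so don't discard them as escapers. Set your hit threshold on the preinduced plates, relative to identically treated, density-matched empty vector.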